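When a control is pushed in the same direction as the test group, a real effect looks small or absent.

Comet assays use repair inhibitors to expose DNA damage. For unknown reasons, a dose tolerated by simple cell layers raises damage in differentiated airway cultures, leaving less room to detect a test chemical's contribution.

In tumour clusters partly expressing added focal adhesion kinase, nonexpressing cells also detach, possibly prompted by their neighbours. Judged against them, the gene seems protective. These cases share a displaced baseline, with no common mechanism implied.

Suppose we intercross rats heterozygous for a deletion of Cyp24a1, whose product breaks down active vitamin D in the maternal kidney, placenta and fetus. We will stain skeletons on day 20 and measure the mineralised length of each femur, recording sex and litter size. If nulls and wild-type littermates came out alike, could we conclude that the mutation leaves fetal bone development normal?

The reference fetuses lie within reach of the manipulation, so they might move with the mutants.

| Case | Control | Possible disturbance |
|---|---|---|
| Airway | Vehicle culture | Inhibitors |
| Tumour | Nonexpressing cell | Expressing neighbours |
| Pregnancy | Wild-type littermate | Carrier mother, mutant siblings |

Equal femurs would show only that fetal genotype adds no detectable difference. All could be abnormal. In mice, intercrosses for Dio3, which controls uterine and placental thyroid hormone, can yield delayed or malformed wild types, possibly through hormone exposure. Whether these rats behave similarly needs testing.

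Add simultaneous wild-type × wild-type matings from the same colony, matched for age and parity. Compare their fetuses with the intercross wild types, counting dams as replicates. Call the nulls' femurs normal only if both this contrast and the within-litter contrast lie near zero with narrow confidence intervals.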